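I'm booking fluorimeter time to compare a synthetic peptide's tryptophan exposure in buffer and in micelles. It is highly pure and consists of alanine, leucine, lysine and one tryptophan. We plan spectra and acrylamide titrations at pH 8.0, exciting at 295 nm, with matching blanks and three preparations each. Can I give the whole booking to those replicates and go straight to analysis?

That depends on whether the band has only one source. If something else in the molecule emits there, it survives blank subtraction, and every replicate repeats the same bias.

At your pH and wavelength, the candidate would be tyrosinate. Some protein tyrosines ionize near pH 8, whereupon they absorb at 295 nm and can emit at 340-345 nm, making buried tryptophan seem partly exposed. For such a protein, you would allow time for a tryptophan-free variant and, if it glowed, for 7-azatryptophan measurements at 310 nm.

But tyrosinate requires tyrosine, and your peptide contains none. Tryptophan is its only fluorescent residue, and the blanks cover the buffer and micelles. Spend the booking on your replicates, make the usual dilution and absorbance corrections, and analyse the peaks and slopes as tryptophan's.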